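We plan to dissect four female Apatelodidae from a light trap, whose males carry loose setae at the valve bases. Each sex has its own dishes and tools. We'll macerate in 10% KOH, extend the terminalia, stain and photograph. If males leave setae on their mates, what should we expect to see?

Contamination at the bench is the usual worry, but your separate equipment covers that. My concern is that unattached material must last through preparation before anyone records it. Processing removes weakly held parts first, leaving something that looks complete. The enzyme complex formate hydrogenlyase, purified without oxygen under some hydrogen, retains hydrogenase activity yet loses nearly all of one loose subunit, possibly because hydrogen weakens its attachment.

Extension could likewise leave you intact cuticle and few setae, even if transfer is substantial. That is only a suspicion for your family. However, limited evidence shows that female Mimallonidae can hold apparently male-derived setae in pouches, and that extension can expel most of them.

Photograph your terminalia still retracted, before any brushing or flushing. Extend slowly under the microscope, save whatever emerges, and compare it with the male's setae. Then repeat the photographs, which should reveal any loss.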